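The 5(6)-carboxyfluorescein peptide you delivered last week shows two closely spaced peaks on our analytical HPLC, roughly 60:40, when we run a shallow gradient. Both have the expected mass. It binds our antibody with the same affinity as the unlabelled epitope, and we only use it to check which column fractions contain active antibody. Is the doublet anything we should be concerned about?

No, the doublet is expected. 5(6)-Carboxyfluorescein is a mixture of two positional isomers, so the labelled peptide comes in two forms with identical mass that often separate on a shallow gradient. A 60:40 ratio is typical, and your binding result shows that the label isn't interfering.

Carry on using it as it is for checking fractions, and add the two peak areas together when calculating purity. If you ever need a single peak for an analytical method, order the single-isomer 5-carboxyfluorescein version.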